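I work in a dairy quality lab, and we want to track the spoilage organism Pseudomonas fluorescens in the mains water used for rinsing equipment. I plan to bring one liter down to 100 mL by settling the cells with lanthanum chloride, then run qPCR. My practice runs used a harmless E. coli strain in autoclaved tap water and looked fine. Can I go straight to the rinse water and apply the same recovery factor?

Add 20 mM sodium bicarbonate ahead of the lanthanum, and measure a new recovery factor using P. fluorescens in unautoclaved rinse water. The water matters most here. Lanthanum alone can perform well after autoclaving and still fail to concentrate anything from the fresh supply. Too little alkalinity is the suspected cause, but setting the pH anywhere from 7 to 9 is no substitute for bicarbonate.

1. Spike fresh one-liter portions with your Pseudomonas at about 10⁶-10⁷ CFU per liter.
2. Prepare replicates containing 0, 0.84 and 1.68 g of added sodium bicarbonate, corresponding to 0, 10 and 20 mM. Let it dissolve completely.
3. Give each portion 2 mL of 100 mM lanthanum chloride, for 0.2 mM.
4. Stir for 20 minutes and leave undisturbed for 60 minutes.
5. Siphon away the top 900 mL, reserving an aliquot.
6. Resuspend the bottom 100 mL evenly, then extract and assay both fractions.
7. Multiply each fraction's DNA concentration by its volume. Percent capture is 100 × floc amount / (floc amount + supernatant amount).

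Aim for more than 60%. A value around 10% means you merely kept a tenth of the water, however convincing the sediment looks. If either fraction is negative, capture is undetermined and you need to repeat with a larger spike.

Your E. coli factor cannot be reused because, even with bicarbonate, some species are captured almost completely while others lose half or more. The percentage above also ignores extraction losses, so compare against a directly extracted spike to obtain the factor for calculating cell numbers.

Experience with this recipe is limited to few waters, and low cell counts may go undetected, so check the levels you expect in the dairy. If capture remains weak, collect the cells on a membrane filter instead.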